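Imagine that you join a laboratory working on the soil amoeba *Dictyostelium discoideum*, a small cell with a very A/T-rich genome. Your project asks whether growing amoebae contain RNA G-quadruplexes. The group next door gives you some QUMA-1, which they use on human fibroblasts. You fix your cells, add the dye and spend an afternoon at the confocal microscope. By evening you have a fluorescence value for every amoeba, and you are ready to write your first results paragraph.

Before you write it, ask what the dye has bound. Its reputation for recognising RNA was earned in human cells. In fixed *Plasmodium falciparum*, another A/T-rich organism, much of the staining is nuclear and sensitive to DNase, while only some responds to RNase. Total brightness there exaggerates the RNA contribution, possibly because telomeric DNA quadruplexes outshine the few in RNA. That explanation is unproven, the evidence is slim, and your amoebae may behave differently. So you test them.

First, prepare five matched slides of fixed, permeabilised cells. Give one DNase at about 0.12 units per microlitre, one RNases A and T1, and one all three enzymes. The other two get buffer alone. Incubate them for an hour at 37°C.

Second, leave one buffer slide unstained, and stain the rest with one micromolar QUMA-1 and DAPI. Look at the DAPI. If the nuclei are still bright after DNase, your digestion needs repeating.

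Third, image everything with identical settings, measuring nucleus and cytoplasm separately wherever you can resolve them. Compare cells at the same stage, since different amounts of DNA could masquerade as different amounts of RNA.

Fourth, for each enzyme, take the stained buffer value minus the digested value, and divide by the stained buffer value minus the unstained value. That is roughly the fraction the enzyme removes. Anything above background on the double-digested slide suggests nonspecific binding or unfinished digestion.

Now comes the step that matters most. You may call signal candidate RNA quadruplexes only if it disappears with RNase and survives DNase. Even then, fixed cells cannot tell you how much RNA was folded in life. And if you skip the enzymes, your paragraph can report dye fluorescence that may include considerable DNA signal, but it can say nothing about RNA quadruplex abundance.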